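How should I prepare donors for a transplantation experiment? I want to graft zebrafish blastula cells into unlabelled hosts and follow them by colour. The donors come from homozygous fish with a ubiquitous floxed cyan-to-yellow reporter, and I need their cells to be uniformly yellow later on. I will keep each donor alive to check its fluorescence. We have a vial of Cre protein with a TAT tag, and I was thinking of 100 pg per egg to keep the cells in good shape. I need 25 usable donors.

Best answer: Use ten times that amount. At 100 pg you should expect no visible switching. Such doses work for many mRNAs, probably because each transcript keeps making protein, but your donors will only ever have the enzyme that leaves the needle.

1. Set the dose at 1 ng. Survival is usually close to normal there, and around two thirds of injected carriers end up healthy and converted throughout. At 0.5 ng most are patchy, which would put unswitched cells in your grafts. If your calibration is doubtful, shade upwards towards 2 ng. Going to 10 ng makes conversion very reliable but leaves only about half the embryos healthy.

2. Work out the needle concentration as ng wanted ÷ nL injected, which gives µg/µL. A 1 nL drop calls for 1 µg/µL. Read the mass concentration for your vial, and make the dilution in ultrapure water, on ice, on the day.

3. Count backwards from 25 donors. Carriers needed equals donors wanted ÷ (healthy fraction × fully converted fraction), so 25 ÷ 0.65 is about 39. Inject 50, plus extras for damage during grafting. All your eggs carry the reporter, so no further doubling is needed.

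4. Put the drop inside the cell at the one-cell stage. The tag does not make delivery into the chorion effective.

5. Keep uninjected and mock-injected siblings, and examine them with the donors on day four. Accept a donor only if it is evenly yellow with no cyan, since mosaics are yellow too. Double the dose if healthy donors are mostly patchy, and lower it if deaths and deformities clearly exceed the controls.

These expectations come from a single protein lot and reporter, and they don't establish whether recombination is finished by the time you graft. Try 0.5, 1, 2 and 5 ng first, and check the grafts themselves for cyan.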